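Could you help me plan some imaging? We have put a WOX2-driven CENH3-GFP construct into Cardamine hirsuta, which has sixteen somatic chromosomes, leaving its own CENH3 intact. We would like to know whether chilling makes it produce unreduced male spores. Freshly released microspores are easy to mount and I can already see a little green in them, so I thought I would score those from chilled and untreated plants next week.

Scoring the youngest, clearest spores is the usual choice, but their green signal may not be GFP. In Arabidopsis, meiocytes, tetrads and early microspores have an autofluorescent dot resembling a centromere, even in untransformed plants. It lasts until the mid-uninucleate stage, and WOX2 labeling starts only at late uninucleate. Reports from different labs are mixed, and Cardamine needs its own calibration.

Start by working through buds of increasing size from transgenic and untransformed diploids, holding acquisition settings constant. Look for a stage with distinct nuclear dots in the former and none in the latter. I would try late uninucleate spores first: they are big and vacuolate, with one decondensed nucleus. If no stage passes, don't use this construct for counting.

Once you have a window, collect full nuclear z-stacks, leaving out cells with doublets or two nuclei. Aim for three replicates of 100 or more spores per treatment.

Untreated plants should peak at eight dots, with some lower counts where centromeres merge. After chilling, spores at or slightly below sixteen are probably unreduced. Compare that fraction between treatments.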